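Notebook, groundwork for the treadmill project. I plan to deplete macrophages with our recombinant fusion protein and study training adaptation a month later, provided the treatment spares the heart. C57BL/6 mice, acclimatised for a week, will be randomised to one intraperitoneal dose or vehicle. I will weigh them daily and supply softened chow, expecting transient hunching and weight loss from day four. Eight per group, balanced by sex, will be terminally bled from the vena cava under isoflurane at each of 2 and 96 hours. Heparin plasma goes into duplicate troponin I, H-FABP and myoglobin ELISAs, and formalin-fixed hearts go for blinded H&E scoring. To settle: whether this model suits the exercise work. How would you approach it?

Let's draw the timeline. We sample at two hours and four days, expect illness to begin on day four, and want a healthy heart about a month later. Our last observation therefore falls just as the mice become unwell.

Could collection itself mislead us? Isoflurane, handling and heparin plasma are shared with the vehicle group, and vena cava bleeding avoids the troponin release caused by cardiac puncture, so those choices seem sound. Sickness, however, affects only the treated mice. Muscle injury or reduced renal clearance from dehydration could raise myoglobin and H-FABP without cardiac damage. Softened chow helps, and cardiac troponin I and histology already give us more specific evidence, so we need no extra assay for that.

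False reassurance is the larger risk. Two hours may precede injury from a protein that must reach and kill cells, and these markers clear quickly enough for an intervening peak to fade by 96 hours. Could histology rescue a missed peak? It should show extensive necrosis, but scattered or subcellular damage can release troponin while looking normal on H&E, and depleting macrophages may make lesions less conspicuous still. Both bleeds and the sections could therefore pass an injured heart, and we might later attribute poor running to missing macrophages.

When is release most likely to be visible? Hunching on day four tells us when the mouse feels ill, which may be well after its cells were damaged. We need to search the interval in which it looks healthy. One sample there could fall before a late rise or after a brief one. Labs differ on whether troponin remains raised at two days, so we must establish the timing for our own protein.

I would add terminal cohorts at about 24 and 48 hours, each with time-matched vehicle mice, and move the two-hour bleed to 6–8 hours, keeping the 96-hour group. Raised troponin should count against the model even if histology is clean. Normal results would support proceeding, although they speak only for the times sampled.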